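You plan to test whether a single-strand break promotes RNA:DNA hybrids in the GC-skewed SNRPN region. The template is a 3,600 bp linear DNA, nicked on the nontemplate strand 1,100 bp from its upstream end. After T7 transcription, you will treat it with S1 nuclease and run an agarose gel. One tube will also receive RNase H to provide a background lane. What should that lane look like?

Expect more cleavage than with S1 alone. The hybrid protects the template strand, and removing the RNA with S1 present lets S1 break this nicked molecule. S1 by itself mainly clears the slowly migrating R-loop smear.

**Recognize the products.** The upstream fragment ends at the nick and gives a sharp 1,100 bp band. The other product is the total length minus the nick distance minus the hybrid's reach beyond the nick. Estimating that reach at 100–200 nucleotides puts a smear around 2,300–2,400 bp.

**Confirm their origin.** Give nicked and unnicked DNA, with and without transcription, no enzyme, RNase H, S1 or both. Use an S1 dose that barely touches nicked, untranscribed DNA. Strong cleavage needs the nick, transcription and both enzymes.

**Check the RNA separately.** Look for loss of the S9.6 antibody supershift after RNase H. This establishes hybrid removal only, since forks and blobs persist on nicked DNA without the RNA.

If the controls follow this pattern, score the products as evidence of R-loops at the nick, and do not subtract that lane as background.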